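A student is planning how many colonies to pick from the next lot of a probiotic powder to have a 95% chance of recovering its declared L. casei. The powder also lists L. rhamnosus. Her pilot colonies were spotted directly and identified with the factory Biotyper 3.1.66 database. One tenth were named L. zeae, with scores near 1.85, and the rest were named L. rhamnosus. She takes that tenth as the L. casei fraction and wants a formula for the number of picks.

If a species forms a fraction p of colonies, n random picks all miss it with probability (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p), or 29 picks for p = 0.1.

Everything therefore depends on what that tenth contains. Each species contributes weak L. zeae calls in proportion to its abundance multiplied by its chance of receiving that call. The student has assumed that this chance is zero for L. rhamnosus. Yet even with thirteen reference spectra, it can be called L. zeae roughly a quarter of the time. It could easily supply her entire tenth, leaving p near zero and 29 picks far too few.

Thus, for directly spotted probiotics on this database, L. zeae at 1.7–2.0 points first to L. rhamnosus. The rate is thinly established, so she should check her own isolates. She should use L. rhamnosus PCR with a positive control and L. zeae, L. casei and L. paracasei negatives, then confirm independently. Amplifiable negatives go to L. casei and L. paracasei assays.

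Only confirmed L. casei counts toward p. If none remains, she should test pooled colonies and the powder by PCR before picking more.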